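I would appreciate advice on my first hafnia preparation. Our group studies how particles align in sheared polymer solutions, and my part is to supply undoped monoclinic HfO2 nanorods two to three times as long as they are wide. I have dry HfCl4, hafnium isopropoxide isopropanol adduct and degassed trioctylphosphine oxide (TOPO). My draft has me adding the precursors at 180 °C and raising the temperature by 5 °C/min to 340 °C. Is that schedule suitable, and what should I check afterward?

Your schedule suits the job. A slow climb in TOPO causes trouble for people who need tetragonal dots, because it produces monoclinic rods instead. They have to drop their mixed solids into solvent that has already reached 340–390 °C. Monoclinic rods are exactly what you have been asked for, so go ahead with the ramp.

Weigh out 0.64 g of the chloride and 0.95 g of the isopropoxide adduct in a glovebox, which is 2 mmol of each. Add them to 10 g of TOPO at 180 °C, stirring well under argon. Use a shield and lead the outlet into the hood to remove flammable and corrosive vapors. Raise the temperature at 5 °C/min, stay at 340 °C for two hours, and let the flask cool to about 80 °C before washing with acetone.

Expect rods roughly 8 nm long and 3 nm wide. Verify the monoclinic phase by X-ray diffraction, and size a few hundred rods by TEM to see that their proportions meet your group's requirement.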